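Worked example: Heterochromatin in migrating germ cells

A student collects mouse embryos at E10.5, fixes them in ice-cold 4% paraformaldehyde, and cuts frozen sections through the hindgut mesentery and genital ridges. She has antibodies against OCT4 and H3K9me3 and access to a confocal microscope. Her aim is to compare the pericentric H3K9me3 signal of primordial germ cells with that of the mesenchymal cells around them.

Begin by matching the preparation to the stage and the mark. For H3K9me3 at E10.5, routinely fixed cryosections are adequate. A day later, germ cells can falsely appear to lack this mark while somatic cells stain well, and sections then need 30 minutes of post-fixation at 37 °C, with confirmation in nuclear spreads. These embryos are younger, so the student can follow the ordinary procedure.

She thaws the slides, washes them in PBS, and blocks for 30 minutes at room temperature in PBS containing 2% BSA and 5% donkey serum. Both primary antibodies are applied overnight at 4 °C, followed by fluorescent secondary antibodies and DAPI. No heat retrieval is required.

She then images OCT4-positive cells and their neighbours at the same settings, recording mean H3K9me3 intensity for each whole nucleus and for above-background regions that overlap dense DAPI staining. Focus size alone is a poor measure, since it also reflects how tightly pericentromeres cluster. The intensities can be interpreted in the usual way, with the mesenchyme as the reference.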